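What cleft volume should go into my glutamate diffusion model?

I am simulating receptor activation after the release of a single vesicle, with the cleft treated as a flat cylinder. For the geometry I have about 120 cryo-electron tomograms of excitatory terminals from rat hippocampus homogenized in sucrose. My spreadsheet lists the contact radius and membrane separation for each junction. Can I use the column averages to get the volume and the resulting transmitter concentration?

**Best answer:** Add a column first. Reopen each tomogram, trace the postsynaptic membrane through the slices, and record whether it forms a sealed compartment, ends as an open patch or cannot be judged. Take your cylinder height from the sealed group.

Open patches can stay attached at around 40 nm, with a normal-looking postsynaptic density, while sealed junctions tend to remain near the intact spacing of just over 30 nm. Your column average therefore depends partly on how the tissue broke.

Use V = πr²h, where h is the gap between facing surfaces. Subtract about 4–5 nm if you measured between bilayer centers. For N molecules spread through that volume, the concentration is N/(N_A × V), with N_A being Avogadro's number. A height inflated by 30% lowers that concentration by nearly a quarter, and the error carries into receptor activation.

Evidence for the widening is limited, and it may depend on the isolation protocol. Compare the two groups within each preparation, and check the sealed value against intact synapses before fixing your parameter.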